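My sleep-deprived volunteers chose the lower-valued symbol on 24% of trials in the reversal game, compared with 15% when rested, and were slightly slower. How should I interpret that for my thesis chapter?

The safest reading is that sleep deprivation made choices less consistently guided by value. With the slowing, my best bet is attentional lapses or noisier decisions. The rise from 15% to 24% doesn't by itself show more exploration, and could also reflect poorer learning or perseveration, since after a reversal the lower-valued symbol is usually the old favourite.

To separate these, plot lower-valued choices by trials since reversal and split them into stays and switches, and by old favourite versus new. Lapses predict isolated errors even when one symbol is clearly better, often with very slow or missed responses and worsening late in the session. Slow updating or perseveration predicts runs on the old winner, and habit can sustain these for dozens of trials after the values cross. Exploration should concentrate where values are close or the alternative hasn't been sampled recently. Compare conditions on the plateau before reversal too, where habit and value agree, so an excess there points away from habit.

If the values come from a model, let its parameters differ between conditions and try adding a lapse term and a choice trace with fitted decay, since a poorer fit alone can inflate your percentage. Check the slowest tenth of responses too, because a small average slowing can hide occasional long lapses. If the parameters aren't recoverable, rely on win-stay, lose-shift and reversal curves.

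Report the nine percentage point difference with its confidence interval, paired if the same volunteers did both sessions. For now you could write: "Sleep deprivation increased choices of the lower-valued option and modestly slowed responding, consistent with less reliable use of learned values, whether through noisier choices or greater persistence with the previously rewarded option."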